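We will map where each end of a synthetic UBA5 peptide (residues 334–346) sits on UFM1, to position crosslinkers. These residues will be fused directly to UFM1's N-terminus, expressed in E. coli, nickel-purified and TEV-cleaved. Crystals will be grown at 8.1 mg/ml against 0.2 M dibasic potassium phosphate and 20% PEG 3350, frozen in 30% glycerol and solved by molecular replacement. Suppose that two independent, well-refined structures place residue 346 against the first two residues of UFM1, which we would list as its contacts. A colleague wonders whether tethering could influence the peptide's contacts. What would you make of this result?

I start by following residue 346 through the experiment. From the moment the ribosome makes the fusion, its carbonyl carbon is bonded to the first residue of UFM1, about 1.3 Å from that residue's nitrogen. Nickel purification doesn't release it, and TEV removes only the tag. Through crystallisation, the glycerol soak and freezing, it never gets to be the free end of a peptide.

Could the tether be too mild to matter? For side chains several residues upstream, perhaps, since they may have enough slack to find their usual pockets, on their own UFM1 or a neighbouring copy. But residue 346 has no slack. It will sit beside UFM1 residues 1 and 2 whether or not it has any affinity for them, so the tether alone accounts for the whole observation. Two well-refined structures would agree because both contain the same bond. Contact with those residues on a different UFM1 molecule would be another matter, so I'd check chain connectivity, but the covalent neighbour is much the likeliest explanation.

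I would therefore side with your colleague and leave these residues off the contact list, marking them as the fusion junction. The result doesn't tell me where the synthetic peptide's C-terminus sits, and that end could be elsewhere or mobile. Before positioning a crosslinker there, I'd co-crystallise the unlinked peptide with UFM1, or measure paramagnetic broadening of 15N-labelled UFM1 using peptides spin-labelled at each end in turn.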